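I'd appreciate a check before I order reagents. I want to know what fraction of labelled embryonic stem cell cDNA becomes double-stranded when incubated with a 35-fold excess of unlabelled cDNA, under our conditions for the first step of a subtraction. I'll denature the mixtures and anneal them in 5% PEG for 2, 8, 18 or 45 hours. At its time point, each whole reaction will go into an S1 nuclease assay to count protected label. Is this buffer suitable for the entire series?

Yes, use 5% PEG for every tube. Going beyond about 18 hours at that concentration is a problem when stem cell portions are subsequently pooled and amplified, because no library results unless PEG rises to 15% for the second hybridization. Your reactions go straight into nuclease and are never pooled or amplified. Extra PEG would only alter the annealing rate you want to measure. Digest each sample at its scheduled time, divide protected label by total label, and run the series through 45 hours as planned.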